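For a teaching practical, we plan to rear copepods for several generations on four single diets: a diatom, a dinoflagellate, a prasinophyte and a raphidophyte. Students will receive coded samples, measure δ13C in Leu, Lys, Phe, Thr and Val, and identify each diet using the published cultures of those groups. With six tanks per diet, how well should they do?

You are borrowing a reference set while measuring only part of what it contains. Distinguishing information is seldom spread evenly, so removing one measurement can leave most identifications intact and ruin a particular one.

The measurement left behind here is isoleucine. Expect mistakes to concentrate between the diatom and prasinophyte tanks, and students to blame their own technique for them.

Those two culture groups overlap on your panel. Ile is what keeps them apart, while Lys helps but can be spared. This is known from one library, without an error rate, so estimate the difficulty beforehand by cross-validating the cultures with and without Ile, recentring for each panel. Then add Ile to the practical and centre everything over the same six amino acids. If you can't, and the pair merges, accept "diatom or prasinophyte" as the correct answer for both diets.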